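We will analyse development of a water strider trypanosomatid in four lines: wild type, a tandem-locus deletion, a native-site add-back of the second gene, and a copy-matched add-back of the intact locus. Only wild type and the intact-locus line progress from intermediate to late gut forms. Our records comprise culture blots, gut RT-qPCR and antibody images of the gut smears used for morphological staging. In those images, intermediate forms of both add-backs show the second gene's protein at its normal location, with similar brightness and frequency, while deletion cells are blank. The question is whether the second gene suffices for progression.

The primary outcome will be the fraction of late forms per insect. We will estimate each add-back's difference from the deletion and from wild type, with confidence intervals, allowing for variation between insects and infection batches.

A failed rescue is ambiguous when the evidence for expression consists only of protein in culture and transcript in the insect. Even a native-site construct can satisfy both checks and lack detectable protein in the gut. Further ambiguity arises if cells arrest before the expressing stage, since absent protein might then be either the reason for the arrest or its result.

Our antibody images come from the very gut smears in which development was scored. The single-gene line reaches the expressing stage and carries correctly located protein at levels comparable to those of the rescuing line. Loss of expression in the insect therefore does not explain its arrest.

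The standard complementation analysis will proceed with no new constructs or infections. Provided the intervals exclude meaningful rescue, we will report that the second gene alone is insufficient for progression in this background.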